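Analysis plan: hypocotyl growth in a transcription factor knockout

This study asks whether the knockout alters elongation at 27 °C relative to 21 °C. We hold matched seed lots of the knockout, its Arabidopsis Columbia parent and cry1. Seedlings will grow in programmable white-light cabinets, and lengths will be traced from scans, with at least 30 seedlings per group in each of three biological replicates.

Intensity, schedule and photoperiod will be fixed jointly: continuous light at 10 μmol m⁻² s⁻¹, with four days at the assigned temperature from germination. At 100, wild type would barely respond unless first grown cool for four days. Short days would permit a strong response even at 150.

The endpoint is 100 × (warm mean − cool mean)/cool mean, reported alongside lengths. We expect cry1 to score below wild type, as it also would after cool pre-growth, reversing their order in young, brightly lit seedlings. Because supporting evidence is limited, we will first pilot both at several intensities.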